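**Add the rescue peptide at the start of the cool hold**

In cell–cell fusion assays, the sulfated CCR5 N-terminal peptide S22 lets some HIV-1 envelope proteins (Env) use CCR5 that lacks its N-terminus. For at least one such Env, a 27°C hold with peptide present throughout gives severalfold more fusion than direct coculture with peptide at 37°C, approaching the level with intact CCR5. It is tempting to let the cells pair first and add peptide shortly before warming. That forfeits the gain: adding it for only the last 30 minutes does about as well as skipping the hold.

Add 200 μM S22 as you combine the cells, keep it present for 2 h at 27°C, then incubate for 2 h at 37°C. This schedule is not necessarily optimal, and it does not tell you how efficient rescue is at body temperature.

The gain depends on time spent with peptide during the hold, rather than on cooling or cell contact alone. One unproven possibility is that peptide-bound Env takes hours to engage the truncated receptor. The slow step could instead be loading the peptide onto Env. Either way, the peptide belongs there from the start.

Use 27°C as a working temperature rather than the 18°C used for intact CCR5. Without peptide, an Env adapted to the truncated receptor does not fuse at 27°C. When that receptor is abundant, a 27°C hold makes this Env far more resistant to a CCR5 inhibitor than an 18°C hold does, a sign of receptor engagement. That supports the warmer choice, although its advantage for peptide rescue itself is unproven.

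Do not expect the same gain everywhere. The adapted Env, which needs no peptide, benefits only modestly from it on any of these schedules. Another peptide-dependent Env reportedly reaches about half the intact-CCR5 level without a hold. Near-complete rescue may require abundant truncated receptor, and a benefit in virus infection is unproven.

Start with the full schedule by default. If you need the hold to arrest fusion, which is unproven with peptide present throughout, give extra peptide-containing wells 2 μM of the fusion inhibitor C52L just before warming, and require that they show no fusion. For a different Env, receptor density or assay, compare the full schedule with direct 37°C incubation at the same peptide dose, including no-peptide wells for each. If the hold clearly increases peptide-dependent fusion, keep it, with peptide present from the start. If it does not, skip it.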